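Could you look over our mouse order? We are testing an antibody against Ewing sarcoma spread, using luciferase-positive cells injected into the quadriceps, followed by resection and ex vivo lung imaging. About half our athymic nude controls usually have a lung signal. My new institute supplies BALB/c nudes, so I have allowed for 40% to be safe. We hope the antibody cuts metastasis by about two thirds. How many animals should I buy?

Change the endpoint before you order. In BALB/c nudes, I would expect your luminescent fraction to be near zero. Perhaps 50–60% of controls will still have metastases, but these can be so small that imaging would hide even a strong antibody effect.

1. Start with about ten untreated mice, resected at 0.8–1 cm³. My figures are rough and other labs have had mixed results, so confirm the pattern with your cells and instrument.
2. Image all lungs, then fix them all, including those that look healthy. Score evenly spaced H&E sections, recut the negatives, and calculate what share of positive lungs the camera caught.
3. Power the antibody experiment on histological incidence. For 60% versus 20%, allow about 23 evaluable mice per arm, giving 80% power at two-sided 5%. If the antibody only halves incidence, you need about 42. Add spares for surgical losses, and recalculate if pilot incidence is lower.

Please don't rely on waiting longer for a signal. If you must use imaging, arrange to import athymic nudes.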